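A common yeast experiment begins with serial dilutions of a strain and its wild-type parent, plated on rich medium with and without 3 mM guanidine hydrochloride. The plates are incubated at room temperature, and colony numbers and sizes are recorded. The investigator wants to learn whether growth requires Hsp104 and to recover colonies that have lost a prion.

A quick reading would blame every missing colony on Hsp104 inhibition, overlooking guanidine's other effects. The dose that barely troubles wild type at 30°C can slow or abolish its colony formation near 22°C.

Consider how a count arises. It equals cell concentration × volume plated × dilution fraction × the probability of forming a visible colony. For equal volumes of one culture, concentration and volume cancel in the ratio:

E = (treated count / treated dilution fraction) / (untreated count / untreated dilution fraction).

This relative plating efficiency still contains every effect of the drug. It depends on temperature, inoculum and scoring time, which dictates the procedure.

1. Because temperature matters so much, use 30°C if possible, or else the warmest suitable controlled setting.

2. Because tolerance cannot be assumed to carry between conditions, test 0, 0.5, 1, 2 and 3 mM at that setting. Spot dilutions of both strains, as streaks can grow where sparse cells fail. Check the plate batch with wild type at 30°C.

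3. Because slow colonies initially look absent, record sizes at matched times and continue incubating. Calculate E, and select the highest dose that reliably yields isolated colonies.

4. Because a reduced dose may leave Hsp104 active, passage a prion reporter through single colonies on it. Score curing on drug-free medium against untreated cells. Time spent arrested does not count, since curing needs division.

5. If no dose allows both growth and curing, transiently express dominant-negative Hsp104.

6. Because wild type suffers too, compare the strain's E with the parent's E at the same temperature. Lower the dose if the parent's value approaches zero.

7. Because E cannot identify a target, require an HSP104 deletion to reproduce the defect without drug before claiming dependence.

No formula predicts the right dose. The evidence is qualitative and covers few strains, so the pilot must supply it.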